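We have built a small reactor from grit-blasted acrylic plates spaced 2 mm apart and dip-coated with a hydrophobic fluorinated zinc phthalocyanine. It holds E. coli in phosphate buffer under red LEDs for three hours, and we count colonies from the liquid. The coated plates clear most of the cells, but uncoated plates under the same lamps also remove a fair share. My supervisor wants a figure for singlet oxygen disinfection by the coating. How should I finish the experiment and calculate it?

The measurement you most need is the loss with coated plates in darkness. Bare blasted acrylic can remove many cells by adhesion, and a fluorinated coating can nearly eliminate that loss. Subtracting your uncoated result could therefore discard real killing. If bare plates take out half the cells and coated ones capture none, the error is 0.3 log.

1. Run coated and uncoated plates, each illuminated and dark, at least in triplicate. Match roughness, spacing, aeration, temperature and sampling times.

2. Express every run as L = log10(initial count / final count).

3. Compare the uncoated runs. Similar losses implicate the plates, while extra loss under the LEDs indicates light or heat damage.

4. Calculate [L(coated, lit) − L(coated, dark)] − [L(uncoated, lit) − L(uncoated, dark)]. This assumes that the losses act independently.

5. If the coated dark loss is negligible and the uncoated runs agree, attribute essentially the whole reduction to photosensitization. Report the uncoated loss separately, however large it is.

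6. If the coated dark loss is substantial, or you must rule out light-induced attachment, recover and plate the attached cells. Compare total survivors from liquid and plates together.

7. Check that the rate makes sense. Singlet oxygen travels less than about 200 nm in water, so cells must come close, although they need not stay attached. With a passive diffusivity D of about 5 × 10⁻¹³ m²/s, √(2Dt) is roughly 100 µm in three hours. Your gaps are much wider, so disinfection may be slow even if a chemical probe reacts in minutes.

8. Test for leaching. Soak coated plates in buffer, remove them, and illuminate that buffer with uric acid as a singlet oxygen probe.

The evidence for reduced adhesion rests on liquid counts with one strain and one coating in buffer. Repeat the coated dark run whenever you change organism or coating, or the plates become fouled.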